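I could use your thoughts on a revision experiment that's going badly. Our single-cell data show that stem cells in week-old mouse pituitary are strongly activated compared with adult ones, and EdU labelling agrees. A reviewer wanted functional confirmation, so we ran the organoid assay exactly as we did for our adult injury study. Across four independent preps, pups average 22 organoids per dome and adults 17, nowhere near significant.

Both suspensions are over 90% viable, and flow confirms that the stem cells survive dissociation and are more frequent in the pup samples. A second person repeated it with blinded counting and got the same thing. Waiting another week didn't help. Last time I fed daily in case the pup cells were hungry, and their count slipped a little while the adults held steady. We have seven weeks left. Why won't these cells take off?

My best bet is that your adult medium is holding the neonatal cells back and hiding the age difference. They express more FGF10, IGF-1 and noggin themselves, so adult supplements may be excessive, though that explanation is unproven. The dip with daily feeding, if real, fits either replenishing something inhibitory or washing away their own factors.

Make a reduced medium from your usual supplemented base plus RSPO1, EGF, SB202190 and cholera toxin at your established doses. Pups need all four. Leave out FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.

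Spend two weeks checking it in your hands, splitting a pooled litter and an adult prep between both media in triplicate domes of 10,000 cells. Feed every two to three days. Look for pups rising sharply while adults hold steady, since an adult drop would inflate the difference. As fallbacks, include half medium changes and, if cells allow, omit each factor in turn.

Next most likely, the pup cells die after plating, which viability at dissociation would miss. Add a dead-cell stain at 24 and 48 hours. If they're dying, shorten the digestion and make sure 10 µM Y-27632 is present for the first three days.

It's also possible that more dividing cells doesn't mean more organoid founders. Measure diameters in your existing images today, since activation could show as faster growth. Report efficiency both per cell and per SOX2-positive cell seeded, as pups start with more stem cells.

Book litters now so that weeks three to five can go to confirming the result in at least four fresh preps per age, each split between both media. Fix your endpoint beforehand, with reduced medium as the main comparison, and test the age-by-medium interaction, accounting for shared preps. Check that the organoids are SOX2-positive and hormone-negative, and report the original result too. If nothing separates them, use the last fortnight for secondary organoid formation from equal cell numbers. Should that also be flat, narrow the claim to increased proliferation in vivo, supported by SOX2/EdU double labelling.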